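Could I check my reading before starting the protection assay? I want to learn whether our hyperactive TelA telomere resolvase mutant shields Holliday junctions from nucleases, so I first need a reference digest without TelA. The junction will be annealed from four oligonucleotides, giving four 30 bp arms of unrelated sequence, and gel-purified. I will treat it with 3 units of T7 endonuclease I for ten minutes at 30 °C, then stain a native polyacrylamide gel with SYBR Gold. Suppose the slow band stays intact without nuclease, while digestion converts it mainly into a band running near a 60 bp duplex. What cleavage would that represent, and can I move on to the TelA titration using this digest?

Your junction contains 120 base pairs in total, so a product migrating near 60 bp is about half of it. T7 endonuclease I binds the branch point as a dimer and nicks two opposing strands close to the centre. That separates the junction into two duplexes, each made of two arms and carrying a nick. Either cleavage orientation gives products of essentially the same length, so one main band is what you would expect.

Other routes fit that band poorly. A single nick would leave the four arms held together, still running slowly, while cutting off individual arms would give pieces near 30 bp. Unrelated arm sequences prevent the junction from branch migrating into duplexes. Your 60-nucleotide strands would stain with SYBR Gold if the junction fell apart, but gel purification and an intact untreated lane argue against that. General degradation would give a smear or loss of signal.

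The native gel cannot identify the exact bonds cut or the preferred strand pair, but you need neither to measure protection. Nor is there an evident reason to alter the dose, since mostly converting the junction to a discrete product gives you a clear signal for TelA to suppress.

Adding TelA does affect how the lanes can be read. Bound protein could shift substrate or products, hiding the bands you want to compare. A hyperactive resolvase also carries some risk of cutting the junction itself, which could mask protection. Neither undermines your reference digest, and both can be handled within the titration.

I would confidently read this as paired cleavage across the junction, giving two nicked duplexes of about 60 bp. Go ahead with the TelA titration using this digest. Include a lane with the highest TelA concentration and no nuclease, and stop all reactions with EDTA, SDS and proteinase K before loading.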